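A membrane modeller would naturally assume that a validated simulation box can be reused. But on switching from a coarse model to an atomic one, the membrane's two layers undulate together only at longer wavelengths, and the box may hold too few of these to estimate stiffness.

A physiologist might equally reuse a chamber setting that brings one mouse strain to fever temperature. It overheats the C58/J strain, possibly because those animals generate heat through hyperactivity. Both workers have mistaken a property of their first subject for a constant.

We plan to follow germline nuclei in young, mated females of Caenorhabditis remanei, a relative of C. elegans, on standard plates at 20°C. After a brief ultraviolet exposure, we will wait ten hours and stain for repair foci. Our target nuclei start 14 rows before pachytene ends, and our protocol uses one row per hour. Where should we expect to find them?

The obvious answer, row 4, rests on a transferred number, which predicts that the new subject behaves like the old.

- The box size and chamber setting match the hourly rate.
- The coarse model and first strain match C. elegans nuclei averaged from meiotic entry.
- The atomic model and second strain match late nuclei in C. remanei.

If these nuclei are slower, they will fall short of row 4, and we will score the wrong cohort.

In C. elegans, speed drops from about 1.2 rows per hour to 0.79 in mid-pachytene and 0.57 over the last 12 rows, which would put them near row 8. Treat that as a provisional guess for another species. To settle it, mark three rows around row 14 with a photoconvertible histone in at least five treated gonads, locate the band's centre ten hours later, and use that position for scoring.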